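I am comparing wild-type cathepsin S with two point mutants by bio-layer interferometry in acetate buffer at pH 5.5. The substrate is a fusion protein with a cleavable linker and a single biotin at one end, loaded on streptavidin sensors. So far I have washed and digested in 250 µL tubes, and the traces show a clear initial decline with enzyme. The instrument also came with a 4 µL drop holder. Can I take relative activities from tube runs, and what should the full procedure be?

**Best answer**

Yes, tube runs with the usual blank subtraction will do.

There is a situation at this pH where the holder matters. A His-tagged substrate on Ni-NTA is held more weakly in acid and leaches into a tube, adding to the apparent cleavage rate. The remedy there is a tube wash followed by a final wash and digestion in drops, where the baseline levels off. Your substrate, however, is anchored through biotin and streptavidin. That interaction remains extremely tight at pH 5.5, so there is no acid-driven release for a drop to suppress.

Here is a suitable routine:

1. Make one reaction buffer, including the reducing agent your enzyme needs, and use it for every wash and dilution.
2. Equilibrate a fresh sensor and collect 30 seconds of baseline in a tube.
3. Load the biotinylated substrate to the same level for each run.
4. Rinse away unbound material for 60 seconds in one tube, then take a 30-second baseline in another.
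5. Transfer the sensor to 250 µL of enzyme, with the shaking unchanged.
6. Fit a straight line to the initial decline. Try seconds 2 to 10, and shorten the window if it curves.
7. Reverse the sign of the slope to get a rate in nm/s, and subtract the rate for a loaded sensor in a tube of buffer.
8. Divide each mutant's corrected rate by the wild-type value at the same enzyme concentration.

As with any protein capture layer, expose a sensor without substrate to the enzyme to make sure the coating is not being digested or collecting protein. Leave out blocking proteins that cathepsin S could cut. Check also that halving the enzyme roughly halves the rate, and replicate each variant.

Report the results as relative activities on an immobilised substrate. Separating effects on Km from effects on kcat will take another assay.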